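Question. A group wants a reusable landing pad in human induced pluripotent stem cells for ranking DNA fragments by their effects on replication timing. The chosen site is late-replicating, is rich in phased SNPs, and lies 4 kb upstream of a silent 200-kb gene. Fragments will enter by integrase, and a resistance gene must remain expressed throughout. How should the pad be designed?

Model answer. Every measurement will be made next to a gene that belongs to the assay itself. If the apparatus pushes the readout in the same direction as the samples, inactive samples can look active and real differences can be obscured. Transcription from this pad might make the site replicate earlier, especially if it continues into the long neighbour, and so distort the ranking.

The grounds for suspicion come from mouse ES cells, where elongation is the probable cause. There, a short marker can advance a late locus under mouse PGK, yet rarely affects timing under human PGK. Either promoter can cause an advance when driving roughly 100 kb of transcription. These preferences may not carry over to human cells.

Start with sequence-confirmed human PGK and a compact resistance gene ending in a polyA signal, oriented away from the 200-kb gene. Edit one allele. Before loading fragments, assay the empty pad by replicated multi-fraction Repli-seq, asking whether the gap between homologs differs from that in parental cells. Examine nascent RNA for readthrough too. Accept the pad if timing stays within replicate variation, and redesign it otherwise.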